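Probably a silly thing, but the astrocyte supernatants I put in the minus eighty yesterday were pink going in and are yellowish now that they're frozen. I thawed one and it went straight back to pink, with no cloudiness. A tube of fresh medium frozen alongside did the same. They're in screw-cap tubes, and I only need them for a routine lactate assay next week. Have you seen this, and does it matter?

That's normal for medium containing phenol red, and it won't matter for your lactate assay. As ice forms, the salts and buffers become concentrated in the remaining liquid and some crystallise before others, which shifts the pH and turns the indicator yellow. Everything redissolves on thawing, so the pink comes back. Your fresh medium doing the same shows that it's down to freezing.

Lactate is stable at minus eighty, so leave the tubes where they are until next week. The one you thawed is fine to use too, if it went back in the freezer reasonably promptly.

On the day, thaw them completely, mix well and spin briefly before pipetting, because freezing leaves the solutes unevenly distributed. Hang on to that tube of fresh medium as well. If it has the same supplements, it makes a good background control, particularly as serum contributes lactate of its own.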